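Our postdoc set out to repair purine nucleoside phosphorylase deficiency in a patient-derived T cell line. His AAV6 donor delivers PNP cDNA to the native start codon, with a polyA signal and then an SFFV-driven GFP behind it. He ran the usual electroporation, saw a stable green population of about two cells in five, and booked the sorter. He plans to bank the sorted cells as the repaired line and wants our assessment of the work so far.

Stain for PNP before banking anything, and prepare a donor in which PNP and GFP share one transcript. The present GFP has its own promoter, so it can shine while the cDNA produces essentially nothing. That promoter may suppress the native one, and an intervening polyA is no guarantee of protection.

The replacement should carry the cDNA minus its stop codon, P2A, GFP, WPRE and polyA, without an internal promoter. Use homology arms of about 850 bp and keep the AAV genome under about 4.7 kb.

Pilot both donors in cells lacking PNP, with healthy, unedited and donor-only controls. Subtract background from the PNP-positive fraction and divide by the green fraction. He needs a ratio near one, with staining intensity resembling that of healthy cells. If the ratio is low, run junction PCR with one primer outside the homology arm. Frequent correct insertion without protein means redesign, since sorting would only enrich nonexpressing cells.

This failure rests on slim evidence from another gene, SH2D1A, so his original donor may yet pass.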